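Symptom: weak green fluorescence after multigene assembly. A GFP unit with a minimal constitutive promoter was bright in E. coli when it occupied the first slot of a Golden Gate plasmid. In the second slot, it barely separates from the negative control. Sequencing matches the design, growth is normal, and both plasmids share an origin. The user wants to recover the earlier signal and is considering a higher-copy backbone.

Blaming copy number would overlook the four bases that changed directly upstream of the promoter. That assembly scar lies where RNA polymerase makes contact, and it alone can cut expression more than tenfold. Confirm this by comparing single reporters behind the two junctions. Then return the unit to its original junction, or screen random 36-base spacers between scar and promoter in the weakest context. Keep clones that match the first-slot fluorescence, retest and sequence them, and verify the full assembly. A spacer merely designed to be neutral is not a dependable repair.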